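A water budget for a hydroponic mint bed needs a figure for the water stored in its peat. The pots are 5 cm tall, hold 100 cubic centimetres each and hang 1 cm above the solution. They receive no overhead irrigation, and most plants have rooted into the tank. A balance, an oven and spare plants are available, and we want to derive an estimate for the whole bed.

Treating the peat as dry could miss 40 grams of water or more per pot, because roots can carry liquid up between them.

Surface tension draws wet, parallel roots together, and three are enough to enclose a channel. Balancing capillary pull against the water's weight gives a rise of roughly h = 15/r for a fully wettable channel, with both lengths in millimetres. A radius of 0.5 mm gives 30 mm, comfortably beyond our 10 mm gap.

Connected peat approaches a suction of 0.1 kPa per centimetre above the solution, or only 0.6 kPa at the pot's top. It can therefore hold 70% water or more if supply matches losses. Unconnected peat may fall below 30%.

The bed is thus a mixture. Without lifting pots, count those with no roots in solution, separate roots or continuous wet bundles. Oven dry samples of each class, since these rough percentages are unconfirmed for mint. Percent water is 100 × grams lost / pot volume in cubic centimetres. Report each class, then sum its count times its mean grams lost to obtain total storage.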